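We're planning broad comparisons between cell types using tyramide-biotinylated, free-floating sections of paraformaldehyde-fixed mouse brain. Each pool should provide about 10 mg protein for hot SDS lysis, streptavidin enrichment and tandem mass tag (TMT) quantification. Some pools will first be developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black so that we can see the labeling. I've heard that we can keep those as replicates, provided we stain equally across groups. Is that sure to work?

It is likely to work, but the evidence is too thin to call it sure. Under your conditions, expect stained and unstained sections to give similar relative protein abundances. Throwing out the stained pools on the assumption that avidin or chromogen ruins capture can cost you usable replicates, so keep them and confirm the agreement in your own data.

1. Label the peroxidase-immunolabeled sections for 30 minutes with 3 µM biotin-tyramide and peroxide in 0.1 M sodium borate, pH 8.5. Quench for an hour in 3% hydrogen peroxide. Wash three times for 10 minutes between the labeling and staining steps.

2. Choose one replicate from every group, including the no-primary control. This balance keeps staining from being confounded with cell type. Give those replicates ABC, at 10 µL of each component per mL PBS, for 30 minutes. Follow with Deep Space Black at 2 µL per 0.5 mL buffer.

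3. Sonicate every replicate separately in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, and heat at 99 °C for an hour.

4. Clarify the lysates, adjust them to 10 mg/mL, reduce and alkylate.

5. Dilute to 2% SDS and incubate about 9 mg protein with 340 µL streptavidin-sepharose for two hours at room temperature.

6. Wash the beads and digest with trypsin. Assign each replicate its own TMT channel at random, so that stained and unstained material can be examined separately.

7. Within each group, plot the stained replicate's protein abundances against those of the unstained replicates. Compare that scatter with the scatter among the unstained replicates themselves.

When the stained replicates match their counterparts, analyze them as full members of their groups.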